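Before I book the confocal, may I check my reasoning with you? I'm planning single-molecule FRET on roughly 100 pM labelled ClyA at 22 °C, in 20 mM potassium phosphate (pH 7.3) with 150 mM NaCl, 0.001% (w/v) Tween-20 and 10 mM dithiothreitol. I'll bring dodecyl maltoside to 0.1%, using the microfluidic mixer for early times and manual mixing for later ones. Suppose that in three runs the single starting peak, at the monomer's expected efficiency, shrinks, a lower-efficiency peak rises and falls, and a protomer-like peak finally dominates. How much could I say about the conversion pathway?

You could say that dodecyl maltoside converts the monomer to a protomer-like conformation, and that at least one distinct intermediate is transiently populated. A simple two-state switch wouldn't give you a third peak that rises and falls.

Let me think about the starting point, since ClyA responds to detergent and you already have Tween-20 in the buffer. Could that set it off early? Your 0.001% is roughly 8 µM, well below a critical micelle concentration of about 50 to 60 µM. The dodecyl maltoside is roughly 2 mM, about ten times its own threshold, so micelles only appear when you mix. More directly, if Tween were driving conversion, you'd see the other populations beforehand, and you have a single peak where the monomer belongs. So your time zero is sound, and I'd keep the Tween.

Then what is the transient peak? At 100 pM, subunits should associate far too slowly to contribute much, so you're following changes within individual molecules. Its lower efficiency suggests that the labelled positions are further apart on average than in the monomer. And since it gives way to the protomer-like peak in all three runs, it behaves like a real conformational state, whereas molecules with bleached acceptors would stay near zero efficiency.

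As for how the states connect, a rise and fall can come either from an obligatory step towards the protomer or from a side state that exchanges with the monomer and drains as the monomer is used up. I'd extract the three populations over time, combine the mixer and manual data, and fit both schemes globally. An obligatory intermediate predicts a lag in protomer formation while it builds up, so sample the early times densely. That should give you the timescales and your best chance of telling the schemes apart. Go ahead and book the confocal.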